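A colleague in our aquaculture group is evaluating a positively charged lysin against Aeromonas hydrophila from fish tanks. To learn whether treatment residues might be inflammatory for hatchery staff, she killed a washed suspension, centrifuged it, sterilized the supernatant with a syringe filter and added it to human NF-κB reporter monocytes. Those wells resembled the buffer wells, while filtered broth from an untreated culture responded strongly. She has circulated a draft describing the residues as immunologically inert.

The draft's conclusion holds only for what passed through the filter. A positively charged lysin may tie endotoxin, cell wall fragments and DNA into particles that a sterilizing membrane retains, which could turn an active sample into an apparent blank. Her broth control cannot exclude this, since it contained no lysin. Support for the effect is slim and particle trapping is only a proposed explanation, so she needs a direct test with Aeromonas.

The essential change is to assay unfiltered material whose sterility has been checked on agar. She should first find an enzyme dose and exposure that leave no colonies from washed cells in endotoxin-free buffer. After reserving some whole lysate, she can spin the remainder and note the settings. Five minutes at 6,000 × g is a sensible, though unvalidated, choice. Only a matched aliquot of that supernatant should pass through a 0.22 µm filter.

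Next, she should culture 100 µL of each fraction with the lysin neutralized, at least overnight at 37°C, or at her isolate's preferred temperature if it grows poorly there. Empty plates indicate fewer than about 10 CFU/mL. Colonies call for harsher treatment or a thinner suspension.

Each well then receives 20 µL of resuspended fraction and 180 µL holding roughly 50,000 monocytes, with antibiotics to which the isolate is susceptible. Several dilutions should run in triplicate for 20 hours beside buffer, lysin alone, untreated culture filtrate and known agonists. A viability measurement will reveal whether low readings reflect dying cells.

After dividing signals by the vehicle signal, she can estimate the proportion removed as (unfiltered fold − filtered fold) / (unfiltered fold − 1). This needs linear readings and an unfiltered response well above background. Whole lysate and supernatant are compared likewise. Wherever activity falls, the revised draft should rest on the less processed sample. If survivors make filtration unavoidable, it must say that total activity may be underestimated.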